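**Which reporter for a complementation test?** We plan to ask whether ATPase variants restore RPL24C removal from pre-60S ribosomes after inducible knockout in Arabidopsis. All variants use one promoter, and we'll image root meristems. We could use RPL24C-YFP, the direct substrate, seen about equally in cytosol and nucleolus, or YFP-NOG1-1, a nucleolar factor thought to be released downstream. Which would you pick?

**Best answer**

Ask whether each signal lumps together different states of a protein. If it does, gains in one state can be offset by losses in another. An antibody that sees both mature and immature forms of an enzyme, for example, can miss a deficit in diseased brain because one replaces the other.

The tag on RPL24C is equally undiscriminating, glowing whether the protein is free or bound. From yeast and human work you'd expect an inactive variant to give a brighter cytosol. In Arabidopsis, however, the already strong signal weakens when release is blocked, and the cause remains unknown. If you took an absence of accumulation as rescue, dead variants would pass.

Pick YFP-NOG1-1, because a low cytosolic baseline matters more than being the substrate. Image three days after induction with fixed settings, including uninduced roots and knockouts with no variant. Failed rescue should raise background-subtracted cytosolic intensity, while full rescue should keep it near baseline. There is no established cutoff, so derive one from your control roots. Then confirm the key variants by mass spectrometry of cytosolic 60S fractions, where inactive ones should leave RPL24C enriched.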